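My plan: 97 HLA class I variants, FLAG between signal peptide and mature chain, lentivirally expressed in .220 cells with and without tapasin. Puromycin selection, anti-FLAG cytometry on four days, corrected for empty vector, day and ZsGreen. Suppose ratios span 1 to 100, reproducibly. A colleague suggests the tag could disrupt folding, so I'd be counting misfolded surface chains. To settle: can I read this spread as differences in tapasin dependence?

I'll start with what the tag does besides providing an epitope. After signal cleavage, it leaves a short acidic extension on the heavy chain's N terminus, which lies outside the peptide-binding groove and generally tolerates additions. The antibody doesn't report conformation, so it could count some free heavy chains. However, badly folded class I is mostly retained in the ER and degraded, and chains that fall apart at the surface are cleared relatively quickly.

How much would it take to mislead me? Misfolded chains escaping regardless of tapasin would add signal to both conditions and compress the ratio. To turn a true 100 into about 2, they would have to rival the entire assembled population in tapasin-positive cells, and do so only for certain variants. That seems unlikely. A hundredfold response to a peptide-loading chaperone itself suggests that surface delivery is still governed by assembly. The tag might shift a marginally stable variant, but it is a poor explanation for the whole spread.

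I also wonder about tyrosine sulfation of FLAG in the Golgi, which can weaken antibody binding. The same tag passes through the same cell background in both conditions, so that loss should largely cancel. Then there is puromycin, which generates truncated proteins and could alter peptide supply. Resistant cells inactivate it, and both arms undergo selection, so I would expect little effect beside a hundredfold range.

So yes, I would read the spread as differences in the tapasin dependence of surface expression in .220 cells, with ratios near 1 indicating relative independence, provided staining is clearly above background. I would trust the exact values least near 100, where the denominator is small. Staining a few high and low variants with W6/32, allowing for endogenous class I, would address your colleague's point directly, but the interpretation needn't wait for it.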